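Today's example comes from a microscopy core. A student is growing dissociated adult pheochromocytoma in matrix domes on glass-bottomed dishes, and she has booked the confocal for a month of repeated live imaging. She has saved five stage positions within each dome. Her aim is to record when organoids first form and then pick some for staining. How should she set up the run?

Tile the entire dish floor, as well as the dome's depth, at every session. Why? Because these cells can walk out of the gel, and from roughly the second week's end, organoids may arise where none of her five positions is looking. Her movie would instead show a network tightening into a dense lump, which she might stain as an organoid. She should track and collect that lump separately, feed gently from an empty spot, and recover the outside organoids before dissolving the gel. Behaviour on glass is uncertain, so the tiles must show her where to zoom.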